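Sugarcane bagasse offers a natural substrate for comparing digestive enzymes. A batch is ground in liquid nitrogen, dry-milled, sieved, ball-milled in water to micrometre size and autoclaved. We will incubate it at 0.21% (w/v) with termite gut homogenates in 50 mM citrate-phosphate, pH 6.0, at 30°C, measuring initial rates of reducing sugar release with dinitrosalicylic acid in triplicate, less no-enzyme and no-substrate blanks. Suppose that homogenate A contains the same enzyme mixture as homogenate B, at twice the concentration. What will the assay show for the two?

Homogenate A will release reducing sugar at about twice the rate of B, after subtraction of the blanks.

With the same enzyme mixture, substrate, pH and temperature, doubling the enzyme concentration approximately doubles the initial rate. Fine milling exposes plenty of surface for attack, and measuring early limits the effects of product inhibition and depletion of the most accessible material. The no-enzyme blank accounts for reducing material already in the bagasse, while each no-substrate blank accounts for that contributed by the homogenate.

Could autoclaving distort the comparison by changing the particles? It might make them somewhat easier or harder to digest, but both homogenates receive the same autoclaved batch. Because they contain the same enzymes in the same proportions, a change in digestibility affects both rates by essentially the same factor and cancels in their ratio. Any sugar freed by the heating appears in the no-enzyme blank. The assay will therefore show A to have roughly twice the activity per volume of homogenate, with the same activity per unit of enzyme.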